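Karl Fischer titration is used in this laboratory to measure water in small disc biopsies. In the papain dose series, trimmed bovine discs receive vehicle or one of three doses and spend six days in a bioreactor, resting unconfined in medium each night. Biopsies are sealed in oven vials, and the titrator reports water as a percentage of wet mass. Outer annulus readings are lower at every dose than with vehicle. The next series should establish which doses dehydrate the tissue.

1. Randomly allocate one disc from every tail to titration on day 0. Vehicle outer annulus can absorb water during culture, so a curve referenced only to zero dose can make every dose look dehydrating. An accurate titrator cannot correct a shifted reference.
2. Compare fresh and vehicle discs before committing the whole series. Evidence for this swelling is limited and other laboratories' findings conflict, so it needs checking in our bioreactor.
3. Standardize rinsing, harvest cultured discs at the same stage of loading, and seal biopsies promptly, because each of these affects water content.
4. Titrate outer annulus, inner annulus and nucleus separately, since mixing them can dilute a change at the rim.
5. Estimate each group minus day 0 and each dose minus vehicle, accounting for tail and adjusting the intervals for multiple comparisons. This shows which groups moved.
6. Call a dose dehydrating only if it falls below day 0, and report any vehicle gain separately. Call it equivalent to fresh only if its interval fits within a preset margin, because a wide interval can conceal real loss.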